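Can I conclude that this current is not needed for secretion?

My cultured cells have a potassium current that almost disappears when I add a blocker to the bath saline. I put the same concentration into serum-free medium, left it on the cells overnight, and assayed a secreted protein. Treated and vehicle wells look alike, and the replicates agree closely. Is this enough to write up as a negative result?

Test whether the medium from your treated wells still blocks the current before concluding anything. A dose that works in saline can lose much of its effect in medium within minutes, even without serum. Your replicates could all be equally underdosed.

Make a series from your present dose to several tens of times higher. Prepare each concentration in fresh saline, in assay medium held at 37°C for 15 minutes, and in medium left on cells overnight. Apply these to voltage-clamped cells, with drug-free medium as a control, and calculate percentage block as 100 × (1 − current with drug / current without drug).

If your original dose still blocks strongly after the night, keep it, and your negative result carries weight. Otherwise, repeat the secretion assay with a series reaching a dose that does, and see whether secretion follows block. At higher doses, check specificity with a second blocker, cell counts, another secreted product, and a line that has related channels but lacks yours.

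Until you have verified block, call the result inconclusive.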